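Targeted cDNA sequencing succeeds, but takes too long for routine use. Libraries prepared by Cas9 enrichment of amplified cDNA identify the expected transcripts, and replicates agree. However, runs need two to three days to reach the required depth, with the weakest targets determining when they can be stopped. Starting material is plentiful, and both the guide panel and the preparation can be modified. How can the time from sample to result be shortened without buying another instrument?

I would block the cDNA's 3′ ends, remove Cas9 after cutting, and then rebalance toward the weakest targets. Dephosphorylation leaves abundant 3′ hydroxyls, which probably pick up adapters that occupy pores without giving reads. Bound Cas9 also shields one cut end from ligation.

First, check the opening hours of an existing run. Many pores in the adapter state suggest unblocked ends. Many available but empty pores mean too little adapted DNA. Busy pores reading mostly your strongest targets mean imbalance, while mostly off-target reads suggest incomplete dephosphorylation.

To block, incubate 2 µg cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µl transferase buffer (37 °C, two hours; 75 °C, 20 minutes). Bead-purify, dephosphorylate and cut, then add thermolabile protease before dA-tailing (56 °C, ten minutes; 70 °C, 15 minutes, depending on the enzyme). Adapter occupancy should nearly vanish, but pilot this, since gains may differ with small panels or R10.4.1.

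For empty pores, prepare two to four blocked reactions and combine them at cleanup into one elution. Use about 0.8 volumes of beads and Short Fragment Buffer, since Long Fragment Buffer depletes molecules below 3 kb. Make the extra cDNA in parallel PCRs, as more cycles add bias.

For imbalance, give each weak target two or three tested guides in shared exons near one end, preferably oriented to read across the transcript. If a transcript is simply rare, better cutting will help little, so cut most of the cDNA with only the weak targets' guides and a small portion with the full panel, then pool. This sacrifices direct abundance comparisons between genes. For high background, use fresh phosphatase and unphosphorylated PCR primers.

If that is insufficient, replace Cas9 with targeted PCR, which is probably the fastest routine option since your cDNA is already amplified. Put weak and strong targets in separate pools, start with 12 to 18 cycles, and balance the products before ligation. A small panel can then reach depth within hours. Two specific primers miss alternative ends, so pair one with the universal cDNA primer if those matter. Hybridization capture suits large panels better, but adds up to a day.

Whichever route you take, basecall and align live, and stop when every target reaches its threshold. Subsample your existing runs by time first, because you may already get the same calls at 12 or 24 hours. Skip adaptive sampling, which gains little on short cDNA.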